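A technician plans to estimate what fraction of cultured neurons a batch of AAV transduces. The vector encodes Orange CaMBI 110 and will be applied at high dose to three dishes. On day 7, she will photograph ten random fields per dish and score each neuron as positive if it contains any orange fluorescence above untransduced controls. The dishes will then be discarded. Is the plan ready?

A week of strong expression invites the trouble common to self-associating materials, in which added quantity ends up in clusters and useful output falls. This sensor may well be extensively aggregated by day 7. Cells bearing its puncta give little bioluminescence and do not respond to stimulation, which is why calcium recordings are best planned for day 4.

To spoil this count, however, clustering would have to turn a positive cell into a negative one. The criterion is any orange fluorescence, and punctate cells still fluoresce. A speckled neuron and an evenly filled neuron each count once, and neither will be needed for a later recording.

The plan can run as written. Photograph on day 7, include both kinds of fluorescent cell, and divide by the total number of neurons scored.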